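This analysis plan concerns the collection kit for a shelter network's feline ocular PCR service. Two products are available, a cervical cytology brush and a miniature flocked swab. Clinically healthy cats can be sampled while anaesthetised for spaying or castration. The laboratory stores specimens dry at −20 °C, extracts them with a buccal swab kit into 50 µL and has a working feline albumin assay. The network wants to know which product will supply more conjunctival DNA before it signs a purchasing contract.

Most people would reach first for the brush, expecting a rougher surface to harvest more cells. However, DNA reaches the reaction only if the device contacts the mucosa, detaches cells, retains them and releases them into the extraction. Roughness chiefly serves the second of these. In healthy cats, the small flocked swab is expected to provide about five times more host DNA, even under anaesthesia, and it will be our default. Because support for this is limited to a narrow range of products and conditions, we will verify it locally.

1. Every cat will be sampled with both devices, one per eye, with sides assigned at random.
2. For 80% power, we will require about 8 × (SD/difference)² + 2 cats. Assuming an SD of 1.5 cycles for the paired differences, detecting one cycle requires 20. We will recruit extra cats to cover exclusions.
3. Cats with inflamed eyes will be excluded because inflammatory cells contribute host DNA. Cats testing positive for the target infection will also be excluded.
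4. All specimens will pass through the routine storage and extraction procedure, since release from the tip is part of the performance being purchased.
5. Albumin will be quantified in duplicate against a standard curve. To check for inhibition, we will confirm that tenfold dilution delays extracts from both devices by about 3.3 cycles.
6. Each cat's ΔCt will be its mean brush Ct minus its mean swab Ct. We will assess these differences for normality and apply a paired t-test. Overlap between the raw Ct ranges will not be read as equivalence.
7. We will report the swab-to-brush ratio as (1 + E)^(mean ΔCt), where efficiency E is 1 for perfect doubling, and transform the confidence limits likewise.

An interval wholly above one will confirm the swab's higher yield. Any claim about diagnostic sensitivity will await a comparison in infected cats.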